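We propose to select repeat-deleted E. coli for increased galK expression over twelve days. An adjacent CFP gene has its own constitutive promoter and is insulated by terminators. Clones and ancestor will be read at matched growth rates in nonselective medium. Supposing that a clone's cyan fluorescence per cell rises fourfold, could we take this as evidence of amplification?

This readout asks for two things, that the gene be copied and that its neighbour travel with it, and tests with a second demand overlook cases meeting only the first. Gels for wall-cutting enzymes likewise miss weak ones, probably because the wall must fall apart as well as be cut. Here, duplications can form without the repeat and omit CFP, so unchanged cyan would call for measuring galK dosage directly.

However, that error concerns clones whose marker stays flat, and yours would have risen. Leaving CFP out cannot brighten it, and the insulation separates it from changes at the galK promoter. Read the increase in the usual way, as support for amplification.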